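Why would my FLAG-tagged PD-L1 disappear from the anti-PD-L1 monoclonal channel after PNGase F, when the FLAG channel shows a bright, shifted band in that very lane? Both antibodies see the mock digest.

Your monoclonal most likely recognises an epitope that depends on an N-glycosylation site. It may need the glycan itself, or the asparagine that PNGase F converts to aspartate. The bright, shifted FLAG band shows that the protein survived and transferred, while the mock rules out the heating and incubation.

For the next blot, use an antibody against the PD-L1 cytoplasmic tail, such as clone E1L3N, provided your construct retains it. A polyclonal raised against bacterially expressed PD-L1 is a good alternative for an ectodomain construct. Expect full-length deglycosylated protein at roughly 33 to 35 kDa, overlapping the FLAG band. If you only need to demonstrate the shift, FLAG already does that.

If the mechanism matters, there are two useful checks:

1. Look up the immunogen or ask the supplier. A mammalian-expressed ectodomain fits glycan dependence, whereas a synthetic peptide spanning a glycosylation site points towards the aspartate change.
2. Blot bacterially expressed PD-L1, or lysate from cells given tunicamycin at about 1 to 2 micrograms/ml overnight. Both provide unglycosylated protein with its asparagines intact, so binding implicates the aspartate change, while no binding favours a glycan requirement.

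Avoid using this monoclonal to compare PD-L1 abundance across treatments that alter glycosylation, because lost recognition would look like lost protein.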